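Orange fluorescence on a filter is used to count Richelia, a cyanobacterium living inside diatoms. In some blooms it glows red instead, for unknown reasons, and blends with its host's chloroplasts. Occupied cells look empty until they are crushed on glass and the symbiont is identified by shape.

Sequencing of monophosphate RNA ends is used to locate cuts. In Bacillus subtilis lacking RNase J1, cuts leaving a hydroxyl go unseen at their true position, and appear two nucleotides downstream after trimming. Each method demands a property that its target needn't have.

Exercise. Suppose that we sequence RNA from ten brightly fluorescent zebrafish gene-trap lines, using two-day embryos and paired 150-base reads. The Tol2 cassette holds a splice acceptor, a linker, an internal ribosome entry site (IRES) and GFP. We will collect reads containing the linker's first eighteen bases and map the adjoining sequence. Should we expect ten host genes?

Solution. The search demands a feature that a working transcript could do without, so it will report only the forms that keep it. The linker corresponds to the orange colour or the monophosphate, and RNA spliced past it to the red symbiont or the hydroxyl end.

Analogy can't say whether such RNA exists here. It does in one mosquito construct, where a cryptic acceptor just before the reporter removes linker and IRES despite good fluorescence. If the fish do likewise, expect fewer than ten genes, perhaps none, with any minority hits falsely endorsing the design.

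Check by searching both orientations for GFP's opening coding bases, enough to be absent from the fish genome, and requiring a GFP mate. Follow each read upstream until it departs from the cassette, then trim and map the host part. That boundary should follow a cassette AG, meet a host donor and reveal which acceptor each line really uses.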